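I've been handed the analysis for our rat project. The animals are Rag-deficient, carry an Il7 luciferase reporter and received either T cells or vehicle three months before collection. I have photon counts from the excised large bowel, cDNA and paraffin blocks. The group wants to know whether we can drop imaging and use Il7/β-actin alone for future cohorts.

Photon counts are totals, whereas normalized qPCR is a ratio. If epithelium makes the Il7 and most of the β-actin, losing it will cut the light and barely touch the ratio. So I can't assume that one assay replaces the other.

In lymphopenic mice they can even move oppositely. Restored T cells consume IL-7, the overgrown epithelium regresses and the gut dims. Yet colonic Il7/β-actin can climb, apparently because repression through the IL-7 receptor eases. Even the mouse findings differ between labs, so I must test this in our rats.

The blocks come first. I'll score crypt height, producers per crypt and Ki67, and look for infiltrates that could dilute epithelial RNA. I also need to confirm that epithelium is the main source in rats, since loss of a rare producer wouldn't cancel.

Next I'll divide the treated-to-control light ratio by the corresponding producer ratio and see whether qPCR points the same way. If producer number changes, I'll recommend keeping both assays. Claiming feedback would take receptor-deficient hosts as well.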